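How much of a result comes with the starting material? Vgat-FlpO mice, made for targeting inhibitory neurons, can have seizures after injection and electrode surgery even when no neurons are deliberately killed. Their insertion possibly weakens inhibition. Blame every seizure on killing neurons, and you exaggerate its effect.

Likewise, the yeast plasmid pESC-LEU carries an overlooked transfer RNA gene. It reportedly reduces incorporation of a cross-linking amino acid, possibly by misreading its codon, so real protein contacts can be missed. Both tools do more than they were chosen for.

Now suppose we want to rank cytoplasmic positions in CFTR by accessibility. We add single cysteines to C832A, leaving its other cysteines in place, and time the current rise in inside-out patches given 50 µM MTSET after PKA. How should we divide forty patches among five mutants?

That budget assumes the starting construct is silent, and replication cannot average away something every sample inherits. C832A is our mouse line, or our plasmid. MTSET can raise its current two- to threefold, with or without PKA, probably through native cysteines. We could time that rise beautifully and call a buried position accessible. Switching to MTSES is no escape, since 50 µM can inhibit the parent strongly and irreversibly.

Reports are mixed, so schedule six groups, with C832A first. Measure the size and time course of its response under identical conditions, and rank only those mutants whose responses you can clearly distinguish from it.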